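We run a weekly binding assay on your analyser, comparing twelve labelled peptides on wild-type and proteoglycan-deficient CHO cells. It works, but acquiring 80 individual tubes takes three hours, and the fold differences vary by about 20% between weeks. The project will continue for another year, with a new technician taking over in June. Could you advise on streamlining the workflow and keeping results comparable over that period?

Move staining into 96-well plates and include a reference peptide every run. Weekly variation of 20% is fairly ordinary, but normalisation should help.

1. Use a plate loader if available. Otherwise, stain and wash with a multichannel pipette, then transfer to tubes.
2. Resuspend at about two million cells/mL and collect 5,000 to 10,000 live singlets. Keep waiting samples cold and run matched wild-type and deficient samples consecutively.
3. Save an acquisition template and check fluorescence against one bead lot weekly.
4. Freeze a year's single-use peptide aliquots and bank both lines. Standardise confluence, EDTA detachment and passage range. Stain both for heparan sulfate (10E4 antibody) before banking and with each run, since positive cells can overtake a deficient culture. Replace or subclone it if mixed.
5. Report background-subtracted medians relative to the reference, since dim deficient cells make fold differences noisy.
6. Write down acceptance limits and schedule three side-by-side runs for the June handover.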